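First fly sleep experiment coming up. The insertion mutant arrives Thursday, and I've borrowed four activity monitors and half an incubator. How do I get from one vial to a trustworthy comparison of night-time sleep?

Start by putting the mutant and its control in the same genetic background, since background can shift sleep as much as the mutation. Allow about three months, and run pilots meanwhile.

1. On Thursday, check for mites, quarantine the stock and start backup vials. Confirm the insertion by PCR.

2. Backcross for at least five generations to your control strain, such as iso31, using virgin carrier females because males don't recombine. Follow the marker or use PCR, then make the line homozygous.

3. Raise both genotypes at matched density at 25 °C on a 12:12 light cycle. Log light and temperature, keep humidity near 60%, and agree that nobody opens the incubator during runs.

4. Load males aged three to five days into 65 mm tubes containing 5% sucrose and 2% agar. Standard monitors hold 32 flies, so put 16 of each genotype in each. Test females separately, using virgins to avoid larvae.

5. Allow one to two days for settling and CO2 recovery, then record at least three full days in one-minute bins. Check beforehand that every channel counts, and disable computer sleep and automatic updates.

6. Score sleep as five or more minutes without a beam crossing, using Rethomics or ShinyR-DAM. Record an extra day to identify dying flies for exclusion. Compare total night sleep, bout length and number, and latency. Activity per waking minute helps flag sluggish or hyperactive flies.

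7. Run three independently reared batches with at least 32 flies per genotype. Average the nights for each fly, and include batch in the analysis.

For an earlier answer, or if homozygotes are sickly, test the insertion over a deficiency alongside both heterozygous controls. Confirm any phenotype with a second allele or rescue. If the mutant seems to sleep more, add video or an arousal test, because a single beam misses feeding and grooming.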